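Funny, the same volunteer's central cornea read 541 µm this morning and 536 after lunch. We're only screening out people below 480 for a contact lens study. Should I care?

No, that's normal, and your volunteer clears the cutoff by more than 50 µm on either reading. Record the value your protocol specifies, or the first if it doesn't say, and carry on.

A 5 µm difference is about 1%, which is within the usual variation between repeat readings on most pachymeters. The cornea also swells a little overnight and thins after waking, mostly in the first couple of hours, so a slightly lower afternoon value is what you'd expect.

It would only matter for someone within about 15 µm of 480. Decide now how you'll handle those people, for example by using the mean of three well-centred readings taken at least two hours after waking, with their contact lenses left out for your usual washout period. Use the same instrument for everyone, because devices can disagree by more than your two readings do.

If you later track thickness as a study outcome, book each person's visits at about the same time of day, since lens-induced swelling can be just as small.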